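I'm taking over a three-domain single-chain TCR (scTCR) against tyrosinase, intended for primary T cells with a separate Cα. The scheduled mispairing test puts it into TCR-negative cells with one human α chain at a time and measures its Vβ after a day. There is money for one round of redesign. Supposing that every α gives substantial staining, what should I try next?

Before spending that money, I should ask whether the test gives the wrong partner a free run. How much of a complex forms depends on what else is bidding for its parts, so removing the other bidders inflates it.

These cells would lack both the β that captures α and the Cα that competes for the scTCR. Nearly any α rescues under those conditions. I could waste the redesign on a defect that scarcely appears in T cells.

My next move would therefore be to restore the competition. I'd add a nonparental full-length β from another Vβ family, which can lower the signal roughly fivefold. I'd also silence the scTCR with a CDR3α point mutation, confirming that with Cα it is displayed without binding multimer. Binding regained with intact parental α measures Vα replacement, and I'd test that against β and Cα, then in primary T cells, where a cell-line negative can still prove positive.

Only if mispairing persisted would I redesign, trying a disulfide between Vα and the linker's C-terminal end. On limited evidence, that reduces Vα replacement, though Cα borrowing remains. I'd repeat the competitive test before dropping the construct.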